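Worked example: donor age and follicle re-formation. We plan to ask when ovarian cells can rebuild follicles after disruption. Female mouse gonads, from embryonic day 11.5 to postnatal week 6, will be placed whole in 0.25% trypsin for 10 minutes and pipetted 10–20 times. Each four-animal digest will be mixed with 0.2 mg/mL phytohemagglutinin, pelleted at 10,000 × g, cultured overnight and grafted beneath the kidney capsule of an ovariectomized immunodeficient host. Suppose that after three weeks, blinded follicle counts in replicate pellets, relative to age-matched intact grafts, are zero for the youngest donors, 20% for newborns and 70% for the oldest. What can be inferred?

An oocyte in a six-week ovary begins this procedure enclosed by granulosa cells, a basement membrane and collagenous stroma. Ten minutes of trypsin, which cuts native collagen poorly, mainly loosens the organ's exterior. Pipetting releases fragments and small follicles, and with no sieving, these enter the pellet. The oocyte can thus reach the host without ever leaving its follicle. Since each ovary holds thousands of follicles and four animals are pooled, modest carryover could account for the whole 70%, especially against intact grafts that lose follicles to ischemia.

A germ cell in a tiny, soft embryonic or newborn gonad is much more likely to lose its neighbors and have to rebuild. At day 11.5 it is also premeiotic, and may die or develop abnormally during separation, pelleting and culture. Zero follicles cannot distinguish that loss from an inability to assemble.

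The results therefore do not show that rebuilding improves with age. The newborn 20% plausibly reflects real assembly, the youngest cells fail under these conditions, and the 70% most likely reflects surviving follicles. Testing re-formation requires age-adjusted digestion with collagenase, microscopic confirmation that oocytes are free (primordial follicles pass ordinary strainers), and sections of pellets before grafting. Mixing labeled and unlabeled donors would then identify rebuilt follicles by their mixed origin.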